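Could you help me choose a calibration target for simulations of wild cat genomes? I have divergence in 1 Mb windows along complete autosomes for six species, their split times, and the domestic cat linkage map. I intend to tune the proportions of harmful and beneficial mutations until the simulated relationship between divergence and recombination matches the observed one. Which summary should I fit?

Chromosome ends often combine high recombination with faster substitution, which can conceal an opposite relationship inside. Fitting pooled windows could therefore make you add beneficial mutations to mimic gene conversion.

Plot divergence by position. If the ends curve upward, calculate each pair's divergence–recombination covariance for the whole chromosome and its middle half, then regress both on split time. Fit the interior trend, reporting both. Trimming can turn a positive, rising covariance into a negative, falling one, suggesting, without proving, purifying selection. Evidence across labs is mixed, so check every autosome at several cutoffs.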